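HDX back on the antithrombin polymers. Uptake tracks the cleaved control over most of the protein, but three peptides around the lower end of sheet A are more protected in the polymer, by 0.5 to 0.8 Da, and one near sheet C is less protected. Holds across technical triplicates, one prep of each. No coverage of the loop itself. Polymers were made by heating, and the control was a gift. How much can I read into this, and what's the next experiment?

You can reasonably say that the polymer has cleaved-like protection over the regions covered, consistent with an expanded sheet A. The four differences are leads for now. A change of 0.5 to 0.8 Da is credible analytically, but technical triplicates don't capture variation between preps, and overlapping peptides may report the same one or two amides. Without loop coverage you haven't observed insertion directly, and even with it, HDX wouldn't tell you whose loop was inserted.

I'd consider these explanations, in order:

- The control may differ in cleavage site, source, glycoform or residual heparin. A cut upstream of P1-P1′ (Arg393-Ser394) shortens the inserted strand, which could loosen the lower end of sheet A and make the polymer look more protected there. Strand length affects that region in antitrypsin, but may not change exchange in antithrombin. Ask for the control's history, especially the protease, and locate the cut from the reduced fragment masses.
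- The polymer sample may be mixed. Heating antithrombin also produces latent protein, in which strand 1C is released, so that could explain the sheet C result. Check by native PAGE and look for bimodal isotope envelopes.
- The differences may reflect the linkage. Extra protection low in sheet A could mean altered insertion or subunit contact, and exposure near sheet C fits strand 1C displacement. Neither distinguishes a loop-sheet linkage from a C-terminal domain swap.

After checking the cut, repeat the HDX with native, cleaved, latent and polymer forms made from one starting batch, ideally with three independent preps of polymer and cleaved. Cleave at P1-P1′, for example with thrombin, and purify away the covalent complex, allowing for a low yield. Remove monomer from the polymer by size exclusion, and confirm by reducing SDS-PAGE that it is uncleaved. Label side by side from about 10 seconds to several hours, with a maximally deuterated control. Beforehand, try for loop coverage on undeuterated protein using a second protease such as nepenthesin II and a stronger guanidine and TCEP quench, since inserted forms resist digestion.

If the differences vanish, they were probably down to the preps or the cleavage site. If latent shares them, they probably reflect insertion of an intact loop. If they remain unique to the polymer, test the linkage by disulfide trapping or electron microscopy, and keep your conclusions specific to heat-induced polymers.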